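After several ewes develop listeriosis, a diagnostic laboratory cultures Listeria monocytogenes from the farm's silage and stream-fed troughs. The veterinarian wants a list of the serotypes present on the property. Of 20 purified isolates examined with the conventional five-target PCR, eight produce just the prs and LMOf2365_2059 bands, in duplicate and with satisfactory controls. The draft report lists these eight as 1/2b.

**1. What do the duplicates establish?**

They establish marker content, which does not guarantee serotype. The pattern usually signifies 1/2b, 3b or 7, yet it is shared by 4b isolates of ST782, where LMOf2365_1900 is absent, and by 1/2a isolates that gained LMOf2365_2059 and lost lmo0737. Stream water can contain either, and both would replicate perfectly.

**2. How should the laboratory identify the eight?**

It should sequence them and infer serotype from their core-genome grouping with serotyped reference strains, ignoring software PCR-serogroup calls. Lineage alone is insufficient: 1/2a sits in lineage II, but ST782 sits with genuine 1/2b in lineage I, so the clone must be named. Complete serology is the alternative, with O antisera revealing 4b and H antisera revealing 1/2a. Either approach overrides the bands.

**3. What should the veterinarian be told meanwhile?**

The report should say "PCR profile IIb, serotype unconfirmed." Most common clones type correctly, but the frequency of exceptions on farms is unknown. After confirmation, the laboratory can estimate its own error rate as reassigned isolates divided by IIb isolates independently checked.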